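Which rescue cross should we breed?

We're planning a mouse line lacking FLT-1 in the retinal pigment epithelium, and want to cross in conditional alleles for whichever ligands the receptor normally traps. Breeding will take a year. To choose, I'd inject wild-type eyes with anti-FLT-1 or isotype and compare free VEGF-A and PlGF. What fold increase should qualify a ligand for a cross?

No cutoff is safe until you know that the antibody can free each ligand. On plates carrying preloaded mouse FLT-1-Fc, AF471 brings down VEGF-A signal but not PlGF-2 signal. In mouse eyes, anti-FLT-1 raises free VEGF-A without a detectable PlGF rise. PlGF might stay on the receptor, or it might be sticky on plates and scarce in eyes. With that undecided, your screen could discard a cross you need.

Start with replicate FLT-1-Fc wells and Fc-only wells, all blocked the same way. Let each ligand bind at 2 ng/ml for two hours at room temperature. Then introduce your antibody or isotype for six hours, still with 2 ng/ml ligand, using doses on both sides of the expected eye concentration. Wash and quantify what remains, staying in the linear range.

Subtract the Fc-only values, since ligand stuck to the well would otherwise look resistant. If the isotype condition has hardly any receptor-dependent signal, sort out blocking or detection and repeat. A ligand passes when antibody at the eye concentration removes most of that signal.

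Next, test both tissue ELISAs. Standards should read normally with the amount of antibody your samples will contain, and drop to background with 100 ng/ml FLT-1.

Now run the eyes. For a ligand that passed, an increase supports trapping and makes its cross worth considering. A measurable level that doesn't move points to a small pool or rapid clearance. If you can't detect the ligand, get a more sensitive assay.

For a ligand that failed, try local FLT-1 knockdown or deletion, verifying protein loss because existing receptor can linger. This raises free VEGF-A in mouse eyes, but isn't an established way to uncover PlGF. Measuring complexes is the alternative. Start breeding for ligands with positive evidence, and do one of those follow-ups before cancelling the cross for a poorly displaced one.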